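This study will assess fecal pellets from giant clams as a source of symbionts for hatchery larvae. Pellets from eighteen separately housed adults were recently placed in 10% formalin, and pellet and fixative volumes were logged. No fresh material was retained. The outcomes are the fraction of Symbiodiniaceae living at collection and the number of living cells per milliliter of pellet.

We will stain the fixed material with trypan blue and classify symbionts by color. Symbiodiniaceae that are alive when placed in 10% formalin are reported to resist brief staining afterward, whereas those that died earlier admit the dye. Structure will serve for identification only, since treating every intact cell as living would probably inflate both outcomes.

**Validation.** This behavior has limited support and cannot be assumed after prolonged storage. We will therefore prepare healthy symbionts from fresh clam tissue, heat-kill a portion, and fix each preparation alongside known mixtures. Handling and, where possible, storage time will match the pellets. Healthy cells should remain brown, killed cells should become blue, and mixtures should match their prepared ratios. These controls will guide adjustments to staining and homogenization. We will substitute intactness, labeled as such, only if they cannot be distinguished.

**Preparation.** Each sample will be homogenized for roughly five seconds under fume extraction and passed through 120 µm and then 20 µm nylon mesh. We will add 200 µL of 0.4% trypan blue to 300 µL of filtrate, giving 0.16%, and allow five minutes for every aliquot.

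**Counting.** Eight hemocytometer counts per sample will be made in brightfield with a 20× objective. Eligible cells will be round and about 6–12 µm across, with visible organelles and a prominent pyrenoid or accumulation body, confirmed at higher magnification. Golden-brown will denote alive at fixation, and blue will denote dead.

**Calculation.** The live fraction will be brown/(brown + blue). Live density will be the chamber concentration of brown cells multiplied by the fixative dilution and by 5/3 for the stain. Each clam is one replicate. Samples lacking detectable symbionts will enter density averages as zeros but have no defined fraction.

**Interpretation.** Completely digested cells are invisible, so the fraction will not represent gut survival. Establishing growth or larval colonization will require unfixed pellets.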